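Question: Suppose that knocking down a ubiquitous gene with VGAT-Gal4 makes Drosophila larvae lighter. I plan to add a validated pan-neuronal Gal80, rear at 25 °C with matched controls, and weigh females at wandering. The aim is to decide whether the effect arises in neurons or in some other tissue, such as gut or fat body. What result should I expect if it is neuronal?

Best answer: A driver named for one cell class invites the question of what else it hits, since hidden members can generate effects attributed to the named class. That is a live possibility here. Larval VGAT-Gal4 is only partly GABA-positive and, unlike Gad1-Gal4, includes the insulin-producing cells, which regulate growth. They could be behind your lighter larvae.

But such cells mislead only when they fall on the other side of the distinction being drawn. You are separating neurons from other tissues, and insulin-producing cells are brain neurons. Pan-neuronal Gal80 should protect them along with the GABAergic ones, and "neuronal" is correct whichever group is responsible.

Run the cross as planned. Expect mass to return to control levels if the effect is neuronal, and report that rescue as a requirement in neurons.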